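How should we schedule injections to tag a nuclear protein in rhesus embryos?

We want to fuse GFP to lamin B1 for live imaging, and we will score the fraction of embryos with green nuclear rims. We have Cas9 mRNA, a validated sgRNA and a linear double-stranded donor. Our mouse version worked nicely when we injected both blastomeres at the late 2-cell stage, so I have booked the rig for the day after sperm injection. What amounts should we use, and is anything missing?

Best answer: Change the booking first, and inject zygotes on the day of fertilization. The mouse 2-cell advantage does not carry over to cynomolgus macaques, a close guide for rhesus. Their knock-in rate is highest in zygotes, much lower at two cells and lowest at four, even though four cells is nearer genome activation. Cleaving monkey embryos may lack the long G2 phase and open chromatin of mouse 2-cell embryos, but that explanation is untested.

Injecting every blastomere does not rescue this. With n independent cells, the positive fraction is 1 − (1 − p)^n, and the per-cell success rate p can drop enough to outweigh the larger n.

1. Look for two pronuclei from about six hours after sperm injection. Once they appear, inject 1–3 pl.
2. Use Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl, with homology arms of roughly 800 bases.
3. Include CasRx mRNA at 100 ng/µl and three or four guides against rhesus POLQ transcripts at 50 ng/µl each. This transiently suppresses microhomology-mediated end joining, which competes with the homology-directed repair you need. You might get around half again as many positives, depending on the locus.
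4. Divide each collection between POLQ and control guides, and compare within collections over at least three rounds. Verify knockdown by quantitative RT-PCR.
5. Count green blastocysts per injected embryo, so that toxicity shows up, and sequence both junctions.

The evidence for the stage ranking is narrow, and applying it to rhesus is an extrapolation. If you want to try later injection, run zygotes alongside and switch only if the later group wins. The best hour within the zygote stage is unknown, the monkey evidence ends at cultured embryos, and the knockdown's genomic safety has barely been examined.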